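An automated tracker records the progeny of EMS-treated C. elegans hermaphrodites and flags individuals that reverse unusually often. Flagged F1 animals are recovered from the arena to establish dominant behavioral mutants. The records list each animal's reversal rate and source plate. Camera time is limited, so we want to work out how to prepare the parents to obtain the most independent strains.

Begin with an ethylated guanine. Suppose, as a simplification, that it persists and mispairs with probability p at each replication. Its chance of not yet having mispaired after n replications is (1 − p)^n.

For adult parents, few replications precede fertilization, so mutations often arise within the embryo. The tracker reads nerves and muscles, whereas inheritance requires germ cells. A flagged mosaic can therefore leave only normal offspring. Treating young larvae raises n and favors fixation before fertilization.

The apparent cost is duplication. Immediate fixation in one of an L1's two diploid germ cells would reach a quarter of the brood. Delayed fixation marks a smaller branch of the germline, usually giving only a few siblings.

It follows that you should treat synchronized young larvae, ideally L2s, about 16–24 hours after feeding at 20°C. Plate them in many groups and count one line per group.

Mosaicism is inferred, and the best larval stage is uncertain. Check by tracking each candidate's F2 and comparing independent heritable lines per treated parent.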